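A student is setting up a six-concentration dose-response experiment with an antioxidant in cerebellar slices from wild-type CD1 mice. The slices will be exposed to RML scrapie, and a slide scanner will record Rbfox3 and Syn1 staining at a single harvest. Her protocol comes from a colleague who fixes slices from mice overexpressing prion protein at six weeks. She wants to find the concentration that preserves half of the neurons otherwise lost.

Question 1. Why does the usual adjustment, doubling six weeks, fail?

Untreated slices will probably show no loss yet, so protective and useless doses look alike. Prions plateau around week 11, but degeneration becomes detectable around week 20, much as in living mice.

Question 2. When should she harvest?

She should choose day 168, which good cultures can reach, adding day 140 if possible. Timing evidence is limited, so a pilot helps.

Question 3. What must she check before fitting doses?

Untreated infected slices must show less staining than age-matched mocks. Otherwise, the experiment is inconclusive.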